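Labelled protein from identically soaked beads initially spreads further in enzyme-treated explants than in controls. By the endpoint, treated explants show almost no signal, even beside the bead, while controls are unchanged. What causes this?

Most likely the enzyme has removed the binding sites that hold the protein in the tissue, and the bead has run down too. Assuming it is heparinase or another matrix-degrading enzyme, the freed protein would initially travel further, then wash out. Controls keep their halo because their protein stays bound and their beads keep supplying it.

Depletion may explain only part of the loss, so first measure a thin band just inside each bead's edge, using identical, unsaturated exposures. If treated beads have dimmed, compare gradients at earlier times when the beads still match. Dividing by final bead signal isn't a reliable correction, because the gradient also reflects earlier output.

Then check these causes in order:

1. Retention has been lost. Intact protein should accumulate faster in the medium of treated explants. Try a lower enzyme dose and confirm digestion, using 10E4 or 3G10 staining for heparinase.
2. The protein is being degraded, either by protease in the enzyme preparation or because unbound protein is more vulnerable. You would find fragments or free label. Use purer enzyme, wash it out before adding beads, or add a compatible protease inhibitor.
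3. Unbound protein is washing out during fixation. The signal would be visible just beforehand, so image live.

The quickest way to separate the first two is to run concentrated medium and explant lysate on a gel beside the input protein, then detect the label. Include protein incubated with enzyme alone to test for direct cleavage.

Next time, include a heat-inactivated enzyme control and image at about 1, 2 and 4 hours and the endpoint, measuring bead signal, total tissue signal and spread. If you need sustained exposure, replace the bead partway through.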